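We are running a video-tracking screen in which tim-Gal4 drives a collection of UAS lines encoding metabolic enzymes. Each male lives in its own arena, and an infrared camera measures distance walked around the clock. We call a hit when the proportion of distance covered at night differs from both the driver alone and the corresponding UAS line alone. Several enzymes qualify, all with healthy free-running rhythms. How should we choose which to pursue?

Redefine a hit first, so that it must also differ from unrelated proteins expressed with tim-Gal4. With this driver, even a reporter can move activity between day and night without disturbing period or rhythm strength. Your parental controls make no driven protein, so your present rule can select enzymes whose identity is irrelevant. A camera records that shift just as a beam monitor would.

1. Cross tim-Gal4 to each candidate, UAS-lacZ and UAS-luciferase. Match background, copy number and, if possible, vector and landing site.
2. Film these and all outcrossed parental lines together, about 32 flies per genotype, for five light-dark days and at least four dark days.
3. For each fly, divide mean day distance minus mean night distance by their sum. Treat each lighting condition separately, and inspect both distances too.
4. Compare each reporter with its parents to measure the artifact in your arenas, since no universal size is established.
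5. Use ANOVA with Tukey's test to compare candidates directly with both reporters.

Pursue candidates that consistently differ from both reporters and their own parents, provided differences among the UAS-only lines do not explain it.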